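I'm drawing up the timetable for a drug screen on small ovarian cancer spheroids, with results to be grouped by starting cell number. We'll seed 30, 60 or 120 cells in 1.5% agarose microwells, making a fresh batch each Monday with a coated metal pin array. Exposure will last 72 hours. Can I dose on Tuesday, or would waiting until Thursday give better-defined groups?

Either schedule treats collection as something that time will finish. That holds for particles that are merely slow. Where they pass over a surface broken during manufacture, some become physically wedged, and waiting releases few of them.

The surface in question is the gel from which you pull the pins. If one Monday's wells collected half their cells, that week's 120 group would begin at the size you intended for the 60 group. You would attach responses to starting numbers that are too high, and pool unlike spheroids across weeks. Whether the trapped cells themselves alter drug response is unknown.

Non-stick though agarose is, demolding can leave 10–50% of seeded cells on its walls, with little benefit from coating the pins. Only about a third of those come down within three days. These are provisional figures, but they give you no reason to wait for Thursday, by which time division will also have blurred the counts.

Dose on Tuesday if the spheroids have compacted, and book microscope time beforehand for every batch. At seeding, count about ten dispenses of stirred suspension. Once the cells have clustered, inspect several wells per group at all depths, and take the cells outside the aggregate away from the delivered number. Count nuclei in a few early aggregates as a cross-check. Group your results by these measured values, listing 30, 60 and 120 only as the seeded maxima.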